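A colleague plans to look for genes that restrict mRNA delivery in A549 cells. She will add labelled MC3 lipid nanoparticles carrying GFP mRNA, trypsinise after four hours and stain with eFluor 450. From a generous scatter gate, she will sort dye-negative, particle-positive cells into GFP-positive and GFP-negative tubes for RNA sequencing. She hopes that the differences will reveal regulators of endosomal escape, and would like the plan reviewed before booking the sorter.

The particle-positive, GFP-negative tube is exactly where damaged cells would collect. In HeLa cells handled this way, up to about 40% of the harvest has compromised membranes and low forward scatter, with nearly normal uptake and next to no GFP. Propidium iodide (PI) with Annexin V stains all these cells. eFluor 450 stains around half, maybe through less efficient entry. Several other human cancer lines show the scatter shift, and if A549 also shares the weak expression and incomplete staining, her sequencing could largely compare damaged cells with intact ones.

She should run a pilot first.

1. Harvest untreated and treated A549 cells at the dose and time intended for sorting. Look for an extra population with reduced forward scatter and little change in side scatter. A healthy appearance in the dish is not enough.

2. Divide each harvest, and stain one portion with eFluor 450 as planned.

3. Put the other, unfixed, into 100 µL of binding buffer with 5 µg/mL PI and titrated Annexin V, beginning at 1:200. After 15–30 minutes in the dark at room temperature, add 400 µL of buffer and acquire with no wash. If the fluorophores interfere, use parallel wells given unlabelled particles with non-fluorescent cargo.

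4. Back-gate the proposed GFP-negative sort population onto scatter, and see whether it falls where the PI/Annexin V-positive cells lie.

5. Note the frequency, uptake and GFP of each scatter population. Repeat the pilot if the dose or harvest time changes.

If no low-scatter population emerges and both stains give the same answer, she can sort as proposed. If either check fails, a sensible starting point is to draw both tubes from PI/Annexin V-negative cells in the main scatter population, with colours chosen to fit. She should report the damaged fraction separately and keep it out of the escape comparison.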